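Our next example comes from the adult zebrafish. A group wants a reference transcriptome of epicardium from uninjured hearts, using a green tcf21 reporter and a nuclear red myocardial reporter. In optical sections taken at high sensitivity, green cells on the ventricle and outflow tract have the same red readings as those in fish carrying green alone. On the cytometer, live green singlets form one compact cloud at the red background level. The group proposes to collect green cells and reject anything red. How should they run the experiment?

They should run it just as they propose. Let me explain why, and then take you through the procedure.

Rejecting a second color is hazardous when some of the cells you want display that color. You meet this in zebrafish larvae at 96 hours with tcf21:NLS-EGFP and myl7:mCherry-CAAX. There, a portion of the ventricular epicardium glows weakly red, so a strict gate strips out ventricular cells and probably gives the outflow tract undue weight. You would find those cells under the microscope and keep them.

Now recall what we know about these adults. The green cells sit at red background in both regions, and the cytometer agrees. A red cutoff therefore has no epicardial subset to remove, and it will help to reject green cells stuck to muscle cells.

First, prepare nonfluorescent, green-only and red-only hearts alongside the experimental ones, digesting them all in the same way. Use these controls to establish autofluorescence, compensation and the boundary for each color.

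Second, exclude debris by scatter, select singlets by pulse shape, and remove dead cells with a viability dye that is distinguishable from both reporters.

Third, collect the green-positive, red-negative population as epicardium. Collect the red-positive, green-negative population too, because those cardiomyocytes give you something to compare against. If you can spare the cells, rerun a small aliquot to check purity.

Fourth, examine the RNA. You expect the epicardial fraction to be enriched for markers such as postnb, wt1a and aldh1a2, and to contain far less sarcomeric message than the muscle fraction. If muscle transcripts are abundant, revisit the dissociation and the singlet gate.

Finally, sequence independent pools prepared with the same settings, and state the lines, age and gates in the methods. Since whole hearts went in, describe the product as tcf21-positive epicardium from whole adult hearts. It needs no wider gate and no correction for the red cutoff.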